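Staining for METTL3 is meant to show how that enzyme is divided between nucleus and cytoplasm. I've read that one antibody, though demonstrably specific, barely sees the cytoplasmic share, possibly because folding or a partner hides its site. Good nuclear staining gives no warning of this.

Maps of xylan, a wall polysaccharide, go similarly wrong in oat grain. An enzyme that clips off obstructing sugars brightens some layers, while others stay blank until treated with alkali, probably because acetyl groups remain.

In both, success in one place says little about whether the target is reachable elsewhere.

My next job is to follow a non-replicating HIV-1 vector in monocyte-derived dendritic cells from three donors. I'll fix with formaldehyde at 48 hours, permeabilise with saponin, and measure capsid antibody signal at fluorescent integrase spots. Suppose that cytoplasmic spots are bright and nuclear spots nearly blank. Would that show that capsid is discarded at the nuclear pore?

I would be comparing compartments where one protein keeps different company, and a better-hidden pool always looks smaller. My bright cytoplasmic particles are no more reassuring than METTL3's bright nuclei. The nuclear capsids may resemble the blank oat layers, since host CPSF6 coats them in other cells. I could report disassembly where there was only concealment.

What would uncover them in dendritic cells is something I can't deduce. HeLa-derived cells need either methanol or the CPSF6 competitor PF74, while SupT1 and primary CD4+ T cells need the two together. Even macrophages with visible nuclear capsid can hold more that is masked.

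So I'll compare no treatment, PF74, methanol and both. I'll start with 15 µM for two hours on live cells, and ten minutes of ice-cold methanol after fixation, then trim the pulse as far as staining permits. Marker counts against DMSO should reveal any spot loss. Because the drug can open capsids and shift complexes out of speckles, I'll assess integrity, exposed DNA and location in cells that never receive it.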